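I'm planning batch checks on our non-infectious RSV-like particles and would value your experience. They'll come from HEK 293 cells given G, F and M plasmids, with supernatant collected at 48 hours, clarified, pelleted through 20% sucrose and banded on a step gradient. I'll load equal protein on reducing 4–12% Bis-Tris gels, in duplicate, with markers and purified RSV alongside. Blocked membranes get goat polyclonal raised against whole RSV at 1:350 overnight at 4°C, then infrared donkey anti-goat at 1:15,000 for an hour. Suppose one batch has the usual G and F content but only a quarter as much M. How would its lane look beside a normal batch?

I first need to know whether this antibody will see M. It is an internal protein, but antisera against whole RSV preparations generally recognise internal proteins as well as glycoproteins, and SDS exposes it. The purified virus lane will confirm recognition near 28 kDa. The antibody's differing strength against G, F and M doesn't trouble me, because I'm comparing each band with itself across batches.

Next I wonder whether equal protein loading could hide the deficit. That would require M to make up most of the protein, which is unlikely when G, F and co-purifying cellular material all contribute. If M were roughly a fifth of the total, losing three quarters of it would mean loading about 18% more of everything else. M would then read about 0.3 of normal, while its ratio to F would still fall fourfold.

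Could saturation flatten the difference? Infrared detection has a wide linear range, so hiding a fourfold change would take substantial overloading. A dilution series of the normal batch would confirm the exact factor.

I'd therefore expect the same band positions, with a clearly fainter M band near 28 kDa, at roughly a quarter to a third of normal intensity. The broad G band around 90 kDa and F1 near 50 kDa should look normal or slightly stronger. I'd use M relative to F1, compared with a normal batch on the same membrane, as the batch check.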